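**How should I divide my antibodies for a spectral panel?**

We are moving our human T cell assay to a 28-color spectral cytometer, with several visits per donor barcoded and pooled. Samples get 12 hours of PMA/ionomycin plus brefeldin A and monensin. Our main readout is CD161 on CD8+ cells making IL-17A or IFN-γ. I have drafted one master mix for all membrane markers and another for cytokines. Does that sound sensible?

**Best answer:** Move CD161 into the cytokine mix. Your stimulation takes much of it off the membrane, seemingly into the cell, so surface labeling underestimates CD161+ responders on any instrument. Use clone DX12, which can bind after Foxp3-buffer fixation and permeabilization. Block Fc receptors, then incubate it with the cytokine antibodies in permeabilization buffer for 30 minutes at 4°C. Describe the readout as surface plus intracellular CD161. How much you regain is not well established, so try both placements on stimulated and resting cells from a few donors before finalizing the panel.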